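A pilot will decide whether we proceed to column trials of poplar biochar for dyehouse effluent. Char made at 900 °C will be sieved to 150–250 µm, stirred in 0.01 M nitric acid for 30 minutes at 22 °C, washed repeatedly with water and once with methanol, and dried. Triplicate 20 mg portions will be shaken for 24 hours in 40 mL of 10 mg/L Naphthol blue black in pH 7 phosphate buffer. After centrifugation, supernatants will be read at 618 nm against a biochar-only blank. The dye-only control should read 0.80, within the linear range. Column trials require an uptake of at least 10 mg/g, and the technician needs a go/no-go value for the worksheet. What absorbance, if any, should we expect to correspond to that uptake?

The flask holds 0.40 mg of dye, and 10 mg/g on 20 mg of char takes 0.20 mg. That leaves half, which would read 0.40, provided lost colour fairly measures uptake.

Is the dose suitable? Much more char would strip the solution without ever reaching 10 mg/g, while much less would leave a change too small to read. Here the ceiling is 20 mg/g, so the threshold sits comfortably in the middle.

The acid makes me pause. Hot, concentrated nitric acid oxidizes carbon and adds carboxyl groups that would repel this anionic dye, whereas no wash would leave alkaline ash to raise the pH. But 0.01 M for 30 minutes at 22 °C is a mild mineral rinse. With repeated water washes and buffer afterwards, I don't expect enough acid or alkali to alter the dye's spectrum, and drying removes the methanol. Phosphate may compete for sites, or its salt may help adsorption by screening charge, but either changes the uptake achieved without changing its conversion to absorbance.

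Very fine char would stay suspended and inflate the reading, while very coarse char would equilibrate slowly. At 150 to 250 µm it should spin down readily, and the blank accounts for fines and leachate. A day of shaking is generous compared with column contact, but reasonable for deciding whether a column is worth testing.

Could colour disappear without adsorption? Char made at 900 °C can relay electrons to azo bonds, but no reductant is supplied, and I have little reason to expect washed char in aerated buffer to destroy much dye. This sulfonated dye should also stay dissolved at 10 mg/L, and the dye-only control would reveal fading or loss to the vessel.

None of this displaces the mass balance, so I am confident in the conversion: uptake in mg/g is 20 × (1 − A/A₀), where A₀ is the dye-only reading. With the control at 0.80, the worksheet should say go if the mean blank-corrected absorbance at 618 nm is 0.40 or lower, and no-go if it is higher.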